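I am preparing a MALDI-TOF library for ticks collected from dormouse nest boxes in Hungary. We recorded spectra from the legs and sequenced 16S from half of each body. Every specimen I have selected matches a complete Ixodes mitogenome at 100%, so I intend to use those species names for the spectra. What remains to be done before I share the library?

A sequence's label can be wrong even when the match is perfect. Mitogenome JN248424.2 says *I. ricinus*, yet its 16S region matches *I. acuminatus*, and your spectra would inherit such an error.

Make sure every plausible nest tick has several 16S references from independently identified vouchers, because missing species produce no competing hits. Align just your amplicon region, build a bootstrapped maximum-likelihood tree and check that each matched mitogenome clusters with its named species. Suspend those that do not, and label spectra only when morphology and COI also agree.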